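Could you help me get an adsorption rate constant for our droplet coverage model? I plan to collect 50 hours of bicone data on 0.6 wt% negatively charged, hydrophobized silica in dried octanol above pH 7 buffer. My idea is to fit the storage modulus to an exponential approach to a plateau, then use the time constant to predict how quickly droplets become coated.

That fit could hand your model a sedimentation time. This silica settles even from initially dried octanol, and the modulus will still be rising at two days. First time the onset from supernatant concentration, haze and deposit, standing samples for 50 hours in dry oil, saturated oil and dry oil over buffer, with your cell's material and oil depth. Exclude all readings after deposition starts. Next, compare pendant drop tension with a silica-free blank. If that confirms adsorption within the early window, fit only that window. If it does not, keep this constant out of the model and measure coverage on real emulsions.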